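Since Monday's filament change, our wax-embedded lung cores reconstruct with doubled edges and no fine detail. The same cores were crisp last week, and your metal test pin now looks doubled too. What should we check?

Check the centre of rotation first. A new filament can shift the focal spot, leaving the stored alignment wrong, and the doubled pin points to the scanner rather than your cores.

Reconstruct one pin slice over a range of centre offsets, perhaps 20 pixels either way, then refine in half-pixel steps. Also compare the first projection with one at the same angle at the end of a 360° scan.

- If one offset makes it crisp, the alignment is the problem. Have the calibration rerun, and reconstruct this week's scans with corrected offsets, which should rescue them.
- If the pin has shifted between matching projections, suspect focal spot drift while the filament settles. Complete the tube conditioning, warm up for 30 to 60 minutes at your scanning settings, and check that the pin mount and stage are tight. Drift correction may save existing data.
- If a single projection is already blurred or doubled, redo the beam centring and focus, ideally with a resolution chart. If those won't settle, the filament may be seated badly and need refitting by whoever is trained to do it.

Take fresh flat fields after any adjustment, then scan the pin and one of last week's cores before resuming. If the doubling persists, send the service engineer both sets of projections and the filament change date.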